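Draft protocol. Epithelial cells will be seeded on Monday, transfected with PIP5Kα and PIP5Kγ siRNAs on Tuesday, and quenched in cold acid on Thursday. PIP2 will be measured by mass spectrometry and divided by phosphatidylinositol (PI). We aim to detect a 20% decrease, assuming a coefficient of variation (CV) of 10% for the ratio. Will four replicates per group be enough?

Comments. The calculation assumes that dividing removes sample amount and nothing else. When a divisor behaves otherwise, replication only sharpens a biased answer. In quartz sensors, dividing energy loss by frequency shift supposedly removes the number of tethered particles, but the two scale differently, so samples that bind more seem to dissipate less.

Here PI represents cell input, yet this knockdown can lower it without reducing viability. A 20% fall would erase your entire target effect and suggest compensation. Its size in your cells is unknown, so the replicate number must wait.

1. Pilot identically seeded cultures, comparing PI against its internal standard and cell counts. Keep the ratio only if PI is demonstrably stable.
2. Otherwise, estimate the CV using an independent input measure. For 80% power, allow 16 × (CV/0.2)² replicates per group, or 36 at a CV of 30%.
3. If that is impractical, record the change as undetermined and schedule a 30-minute inhibitor dose series, again testing PI.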